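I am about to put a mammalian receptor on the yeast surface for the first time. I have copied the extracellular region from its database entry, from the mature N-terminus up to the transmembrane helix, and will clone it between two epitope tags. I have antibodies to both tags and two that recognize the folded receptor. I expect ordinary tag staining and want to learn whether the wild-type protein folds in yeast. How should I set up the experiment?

Plan for dim tags and add a trimmed construct. The annotation describes topology, so it may include a short hydrophobic stretch beyond the fold. Like a retained signal peptide, this can strongly lower both tags and nearly abolish conformational binding, imitating a bad fold. Remove any such stretch, sparing structural cysteines and needed epitopes. Set voltages on a separate, well-displayed control, induce both versions three times independently, and divide each geometric mean fluorescence by the trimmed value. Judge folding on the better version. This behavior is documented for one protein, so measure it for yours.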